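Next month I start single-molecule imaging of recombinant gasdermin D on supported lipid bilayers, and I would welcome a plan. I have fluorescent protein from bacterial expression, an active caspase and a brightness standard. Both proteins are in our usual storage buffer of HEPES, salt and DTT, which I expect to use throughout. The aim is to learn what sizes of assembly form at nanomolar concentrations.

Take the DTT out of your working buffers. At 2 nM gasdermin D, common reductants at 1 mM can markedly lower membrane association, a loss that brightness alone will not reveal. Work out what each stock brings along (its DTT concentration divided by its dilution factor) and exchange buffers as necessary, since no harmless level is established.

Do not assume the cysteines are unmodified, either, as S-acylation can occur in E. coli. Cap free thiols with N-ethylmaleimide, open thioesters with hydroxylamine, then capture and immunoblot. Controls are omission of hydroxylamine and, for mouse protein, C192A.

For imaging, mix 2 nM cleaved protein with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, wait an hour, and form bilayers. Make spots per area your first readout, adjusted for dilution, beside uncleaved and 1 mM DTT controls. The evidence comes from mouse protein on simple membranes and other labs' findings are mixed, so see whether DTT lowers your own counts. Finally, assign sizes using Gaussians at multiples of the monomer's brightness, corrected for tags that do not fluoresce.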